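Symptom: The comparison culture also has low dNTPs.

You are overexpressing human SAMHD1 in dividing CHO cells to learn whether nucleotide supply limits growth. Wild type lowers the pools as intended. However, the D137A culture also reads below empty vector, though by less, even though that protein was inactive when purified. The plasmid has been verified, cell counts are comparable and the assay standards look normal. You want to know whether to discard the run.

Keep the data. D137A impairs regulation but retains its catalytic site, so partial depletion is plausible during overexpression, whatever the purified protein did. Simply repeating the run will not supply a true null.

Add the active-site mutant D207N at equal expression, and compute (vector − mutant) / (vector − wild type) per nucleotide. A value near zero for D207N, with D137A between zero and one, supports residual activity. If D207N also depletes, examine culture health and extraction. Published experience is inconsistent, so confirm the order in independent CHO transfections.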